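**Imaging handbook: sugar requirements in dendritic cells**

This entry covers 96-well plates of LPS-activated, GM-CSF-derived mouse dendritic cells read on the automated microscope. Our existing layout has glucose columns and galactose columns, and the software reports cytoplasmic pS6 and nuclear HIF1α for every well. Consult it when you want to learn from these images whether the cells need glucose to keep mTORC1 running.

1. Add columns with 2, 0.5 and 0 mM glucose and no replacement sugar. These provide the real test, because galactose supports enough respiration to leave AMPK quiet and mTORC1 running.
2. Wash and change media after 8 hours of LPS, since activation initially requires glycolysis. Use dialysed serum, as ordinary serum carries glucose.
3. Fix about 20 hours later. Score pS6 against 10 mM glucose and 20 nM rapamycin wells, which define on and off.
4. Never score missing HIF1α as mTORC1 inhibition, because galactose removes it while pS6 persists.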